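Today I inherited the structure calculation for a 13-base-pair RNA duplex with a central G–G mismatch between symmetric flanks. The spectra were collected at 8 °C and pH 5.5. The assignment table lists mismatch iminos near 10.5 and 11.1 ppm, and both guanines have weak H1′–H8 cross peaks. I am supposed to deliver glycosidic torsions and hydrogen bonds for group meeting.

Spectra like these can arise when two guanines take turns being syn in a Hoogsteen pair. A static syn base would give about ten times the anti NOE, but exchange can broaden that peak badly. If I converted these intensities into distances, I could manufacture an anti–anti pair.

I cannot count two bonded iminos either, since this sample is cold and acidic enough to preserve an exposed one. Given my symmetric flanks, the peaks would represent the syn and anti states, with both residues contributing to each.

I will therefore model both orientations separately, bonding the anti imino to the syn O6 and the anti amino to the syn N7.

That remains a hypothesis, so my priority is ordering a duplex with one mismatch guanine replaced by N1-methylguanosine, which should hold that residue syn. I want to see its C8 about 4 ppm downfield of anti values and its H1′–H8 NOE approaching cytosine H5–H6. The syn imino should disappear while the rest stay put. If many move, I cannot trust the analogue to represent my duplex.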